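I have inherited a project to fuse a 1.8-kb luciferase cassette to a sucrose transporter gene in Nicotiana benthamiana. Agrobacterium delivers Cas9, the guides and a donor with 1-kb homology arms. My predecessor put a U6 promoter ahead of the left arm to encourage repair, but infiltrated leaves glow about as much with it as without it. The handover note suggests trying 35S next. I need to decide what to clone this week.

I should build a donor with U6 outside the right arm, reading back through the insert, before trying 35S. A promoter can do nothing at one end yet raise knock-in severalfold at the other. Early termination does not rule out U6, since opening the duplex may not need a complete transcript. I will infiltrate left, right and promoterless donors with identical Cas9 and guides in at least three independent experiments, divide day-two signals by the promoterless signal, and advance the best. Evidence on placement is thin, so either end might win here.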